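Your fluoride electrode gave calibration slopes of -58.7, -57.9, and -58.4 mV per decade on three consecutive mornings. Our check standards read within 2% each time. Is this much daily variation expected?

Yes, that is normal, and you can keep measuring. The theoretical slope is -59.2 mV per decade at 25 °C and -58.2 at 20 °C, and the usual acceptance range is about -54 to -60. Your slopes span only 0.8 mV per decade with no steady decline, which small differences in temperature, settling time and standard preparation easily explain. Check standards within 2% are about as good as direct electrode measurements get, since just 0.5 mV corresponds to a 2% change in concentration.

To keep that performance:

1. Calibrate daily with at least three standards that bracket your samples, working from low to high. Store standards in plastic and make the dilute ones fresh.
2. Add the same proportion of ionic strength buffer to standards and samples, usually 1:1 for TISAB II.
3. Keep all solutions within about 1 °C of each other and stir consistently. A thin insulating mat stops the stirrer from warming the beaker.
4. Read a check standard every ten samples or so, ideally from an independent stock, and recalibrate if it is off by more than about 5%.
5. Spike one sample whenever the matrix changes, because clean standards will not reveal sample interference. Aim for 90 to 110% recovery.

I would only investigate if the slope weakened steadily, left the acceptance range, or readings became slow to settle. In that case, try fresh standards first, then replace the reference filling solution and clean the membrane as the manual directs. Logging the raw millivolt reading of one standard alongside each day's slope will give you early warning of drift.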